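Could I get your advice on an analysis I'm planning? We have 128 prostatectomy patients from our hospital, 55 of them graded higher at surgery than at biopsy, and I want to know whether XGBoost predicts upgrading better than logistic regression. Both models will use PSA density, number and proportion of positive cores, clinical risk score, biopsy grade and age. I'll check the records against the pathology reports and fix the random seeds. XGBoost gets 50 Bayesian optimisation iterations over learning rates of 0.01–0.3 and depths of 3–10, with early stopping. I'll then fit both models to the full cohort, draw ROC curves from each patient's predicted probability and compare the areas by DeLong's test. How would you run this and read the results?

Let's imagine we report that XGBoost wins convincingly, and it then fails on new patients. Our records were correct and our seeds reproducible, so where did we go wrong? We drew the ROC curves from the patients used to fit the models.

How much could that matter? A tree of depth three has up to eight leaves, and we are adding many trees to fit only 55 upgrades. XGBoost could reach an apparent AUC above 0.9 with a true value nearer 0.7. Logistic regression with six predictors might be flattered by roughly 0.03–0.06. That unequal optimism probably exceeds any real difference. Early stopping limits overfitting but still leaves us scoring training patients, and DeLong's test cannot detect this.

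As planned, XGBoost will probably appear better whether it is or not. We should instead use repeated, stratified five-fold nested cross-validation, keeping all tuning, early stopping and preprocessing inside the training folds. We score both models on identical held-out patients and compare AUC, calibration and Brier score. For uncertainty, we can bootstrap the whole procedure, keeping copies of each patient together, since repeated folds are not independent. Most likely the advantage will shrink to little or nothing, in which case we favour logistic regression pending external validation.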